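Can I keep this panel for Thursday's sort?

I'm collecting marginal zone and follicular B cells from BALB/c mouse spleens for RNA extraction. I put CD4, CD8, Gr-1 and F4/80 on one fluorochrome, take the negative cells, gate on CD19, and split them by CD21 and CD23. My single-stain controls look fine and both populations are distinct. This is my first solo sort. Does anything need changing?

Your panel is fine as written.

A dump channel causes trouble when your target cells express something in it. For this particular sort, that would be a concern with rat spleen. Most rat marginal zone B cells are CD4-positive, and close to half look as bright as helper T cells. Dumping CD4 there would be expected to throw away much of that subset while leaving follicular cells alone, so you would exclude T cells with CD3 or TCRαβ instead.

You're using BALB/c mice, though, and mouse marginal zone B cells don't carry CD4. You have no reason to replace that antibody.

On Thursday, gate live singlets, then take the dump-negative, CD19-positive events. Collect CD21-high, CD23-low cells as marginal zone B cells, and CD21-intermediate, CD23-high cells as follicular B cells. Keep everything cold, which helps preserve both the CD23 staining and your RNA. Sort a little of each population into buffer and rerun it for the normal purity check, then collect the rest for extraction.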